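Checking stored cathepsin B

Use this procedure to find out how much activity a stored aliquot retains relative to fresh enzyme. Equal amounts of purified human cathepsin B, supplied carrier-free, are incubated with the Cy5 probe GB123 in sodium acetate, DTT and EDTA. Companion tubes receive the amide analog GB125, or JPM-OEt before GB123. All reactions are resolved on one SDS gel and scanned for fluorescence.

Active cathepsin binds GB123 covalently, so band brightness reports active enzyme. Where serum is present, albumin also retains non-quenched probes without a warhead reaction, producing a 66 kDa band. These tubes contain no albumin, so read the gel normally.

1. Check that the GB125 lane is blank, because labeling here should require the warhead.
2. Confirm that JPM-OEt suppresses the band, which shows that it reflects activity.
3. Divide the stored enzyme's background-subtracted band intensity by the fresh enzyme's to estimate the fraction still active. No albumin correction is needed.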